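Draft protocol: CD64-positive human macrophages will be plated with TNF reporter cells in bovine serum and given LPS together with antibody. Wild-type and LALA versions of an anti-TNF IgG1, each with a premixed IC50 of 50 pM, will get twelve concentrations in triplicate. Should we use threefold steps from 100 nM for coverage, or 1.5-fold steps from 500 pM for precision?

Comments: The narrow range borrows its centre from an assay where the inhibitor binds in advance. Targets secreted continuously near responding cells seem harder to intercept, probably because they arrive fresh and locally concentrated. Here the macrophages are such a source, and only the wild type can bind their CD64, which may compensate, so the narrow series could miss half the LALA curve.

With IL-23 from THP-1 cells, wild-type IgG1 merely holds its soluble IC50, while LALA needs about ten times more. For TNF that is only a suspicion, but the wide series will test it.

1. Measure both baselines by premixing with macrophage-conditioned medium.
2. Run threefold steps from 100 nM, allowing for wild type near 50 pM and LALA at 250 to 1,000 pM.
3. Confirm both plateaus, and report each antibody's shift from its own baseline.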